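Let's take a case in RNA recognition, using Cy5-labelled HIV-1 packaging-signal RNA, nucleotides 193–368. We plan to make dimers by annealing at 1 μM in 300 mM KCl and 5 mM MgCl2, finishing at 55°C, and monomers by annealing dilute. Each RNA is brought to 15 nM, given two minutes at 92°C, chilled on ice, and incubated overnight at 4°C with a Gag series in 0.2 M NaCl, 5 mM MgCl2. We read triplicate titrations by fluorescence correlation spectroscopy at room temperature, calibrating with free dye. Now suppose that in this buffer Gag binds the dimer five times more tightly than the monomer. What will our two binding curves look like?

Fluorescence correlation spectroscopy responds to the diffusion and brightness of whatever carries Cy5 at the time of measurement. Gag binding changes diffusion for either RNA form, so a binding curve alone does not establish that a dimer was present.

Dilution to 15 nM could dissociate loose kissing-loop dimers, although extended dimers annealed at 55°C should be kinetically stable in the cold. The much larger problem is the following step. Two minutes at 92°C will melt the intermolecular pairing, and chilling at 15 nM favours rapid intramolecular folding over finding a partner. This is essentially a procedure for making monomers, and it erases the difference between the preparations.

Some dimer could re-form overnight, helped by magnesium and Gag's chaperone activity. However, both samples now have the same sequence, concentration and thermal history, so they would re-form it equally. The result would look just as it would if Gag had no preference for dimers.

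The two curves will therefore be essentially superimposed, with the same apparent affinity, probably near the monomer's, despite the true fivefold preference. To reveal that preference, the 92°C step should precede dimer annealing at 1 µM, followed by cold dilution without reheating. A native gel or brightness per particle should then confirm that the two preparations remain distinct after overnight incubation at 15 nM. A variant with a disrupted dimerisation loop would provide a more secure monomer reference.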